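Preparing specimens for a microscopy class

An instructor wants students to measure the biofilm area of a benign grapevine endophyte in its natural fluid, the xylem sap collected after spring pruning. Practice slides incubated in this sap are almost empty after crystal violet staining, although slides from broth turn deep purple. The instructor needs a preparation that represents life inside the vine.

Enriching the sap sacrifices realism and assumes that food is the only constraint. The cells may instead need something resembling a vessel's cellulose wall. Provide it by soaking slides in carboxymethyl cellulose–dopamine at 20 mg/mL, made alkaline with 20 µL of 1 M NaOH per mL. After a night at 37°C, wash three times and inoculate in sap. Several times more area may be colonized, though experience with this treatment is narrow. Before class, check against plain slides and against coated slides without bacteria, which reveal background staining.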